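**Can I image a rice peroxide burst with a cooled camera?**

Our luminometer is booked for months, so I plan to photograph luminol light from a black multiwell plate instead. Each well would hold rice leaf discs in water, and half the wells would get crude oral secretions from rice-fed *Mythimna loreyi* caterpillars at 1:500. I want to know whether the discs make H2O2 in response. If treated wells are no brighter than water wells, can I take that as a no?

**Best answer**

You can't. At 1:500, those crude secretions reduce luminol light even with no plant present. A burst could therefore go unseen, and your water wells would give no warning, since they contain neither the stimulus nor anything that dims the light.

The effect is known from the luminol assay used for rice leaf strips, and it isn't established for other formats, so test your camera setup first. Fill wells with 2 µM H2O2 in water, with and without secretions at working strength, and leave out the discs. Image them with luminol after five minutes. Darker wells with secretions mean interference.

If you see that, borrow the procedure that works for strips. Dialyze the secretions in 3.5 kDa cut-off tubing, keep what stays inside, and apply it at a final 1:100 to strips rested in sterile water. Measure these and water-treated strips before treatment and at one, three and five hours. Dialysis isn't proven to remove the dimming, so put that fraction through the same test. Make your first plate the one without leaves.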